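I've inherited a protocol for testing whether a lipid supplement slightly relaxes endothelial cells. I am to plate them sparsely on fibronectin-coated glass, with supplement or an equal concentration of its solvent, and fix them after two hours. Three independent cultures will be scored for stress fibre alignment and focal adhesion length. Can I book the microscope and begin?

A solvent effect would be most people's first concern, but the matched control covers it.

What bothers me is looking for a small loss of activity in an assembly that may need very little of it. Once a process has enough drive to finish, stronger and weaker systems end up alike. I remember that in prostate cancer cells on an androgen receptor blocker, depleting the receptor slows stress granule formation, yet heavy stress hides this, probably by making the receptor's help unnecessary.

My assembly is the cytoskeleton, and myosin supplies the drive. Platelets on fibrinogen can lose half their traction and still look ordinary. I don't know that endothelial cells do, but if so, I'd dismiss a supplement that works.

I'll run a pilot first. In platelets, mild myosin inhibition loosens the packing of bundles and adhesions while their adhesion length barely shifts. So I'll titrate blebbistatin, starting around 1 to 3 µM, to halve force on microposts, then use that dose on glass. If my original scores clearly fall, they can stay. Alongside them I'll measure actin intensity per bundle width and myosin IIA cluster intensity by STED, and vinculin nanocluster area and density by STORM. If the platelet pattern holds, both intensities should decline and the vinculin clusters should expand and thin out. I'll test the supplement with whichever measures detect that known weakening.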